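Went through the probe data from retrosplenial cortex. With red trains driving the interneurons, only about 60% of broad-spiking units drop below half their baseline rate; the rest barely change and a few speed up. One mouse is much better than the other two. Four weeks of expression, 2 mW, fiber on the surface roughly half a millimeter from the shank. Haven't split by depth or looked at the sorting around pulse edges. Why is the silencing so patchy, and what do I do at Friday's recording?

Most likely you're recording at the edge of the effective region, with too few transduced interneurons getting enough light. The one good mouse points to differences in expression or placement, and 2 mW at the surface, half a millimeter away, leaves little margin for deep cells. Four weeks is normally enough. A few units speeding up is expected when you also inhibit other interneurons.

Before Friday, plot each unit's light-to-baseline ratio against depth, by mouse, leaving out units too quiet to judge. Suppression that fades with depth suggests insufficient light. Few driven narrow-spiking units at any depth suggests poor expression near the shank or a blocked light path. Then align rasters to individual pulses. Firing that returns between pulses means the train is too sparse. Events locked within a millisecond of pulse edges and appearing across many channels are artifacts, so blank those windows in both light and baseline periods and recalculate. Broad units that follow pulses at a few milliseconds' latency may be opsin-expressing interneurons.

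On Friday, use one of the weaker mice. Measure power at the tip, clear any blood or thickened tissue, and bring the fiber within about 200 µm of the shank, over the injection site and clear of the sagittal sinus, which can shadow retrosplenial cortex. Interleave 2, 5 and 10 mW, comparing your current train with 40 Hz pulses at 50% duty cycle. Use about 30 one-second trials per condition, 8 to 10 seconds apart. Keep the lowest setting that cuts population firing by about 80%, check recovery after offset, and later repeat it in an opsin-free mouse to control for heating.

If more light fixes it, you're done. If suppression plateaus, try a second penetration nearer the injection, with dye on the probe, and check histology. Patchy expression calls for two or three injection sites at two depths in the next cohort, whereas good expression with resistant deep layers calls for a tapered fiber.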